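Some reads in a library of RNA 5′ ends contain the sequence of the primer used to copy the RNA. They survive purification just as real tags do. Possibly the copying enzyme runs to the primer's unprotected end and switches templates, and putting a bulky group on that end suppresses them.

A PCR assay for splicing of the plant messenger bZIP60 has its own phantom. Template that was never spliced gives a small product of the spliced length, probably because hairpins disturb copying. Template-free blanks miss it. In both assays, the procedure builds something new from legitimate ingredients, and it is scored as an original.

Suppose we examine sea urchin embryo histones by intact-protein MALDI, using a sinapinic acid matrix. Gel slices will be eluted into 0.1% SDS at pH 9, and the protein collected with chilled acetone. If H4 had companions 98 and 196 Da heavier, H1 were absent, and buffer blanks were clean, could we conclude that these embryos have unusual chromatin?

These molecules also cross a reactive step before anyone identifies them, so apparent novelty may be manufactured. Acetone, like the primer, is a reagent that may end up in the product, probably after base condenses it into protein-reactive compounds. And like the PCR blank, ours lacks the material from which an artifact would be made. We could be exaggerating H4 diversity while underestimating its parent form.

The conclusion must wait. In purified histones from such eluates, acetone precipitation can cause both +98 Da satellites and missing H1, regardless of ice or speed. For urchin samples on MALDI, that is a strong suspicion to test. Precipitate fresh eluate with about 25% trichloroacetic acid for 30 minutes on ice, spin, wash the acidified pellet twice with cold acetone, dry and redissolve. Take a five-histone standard through both methods. If the cleanup is responsible, the acid route should restore H1 and eliminate the companions.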